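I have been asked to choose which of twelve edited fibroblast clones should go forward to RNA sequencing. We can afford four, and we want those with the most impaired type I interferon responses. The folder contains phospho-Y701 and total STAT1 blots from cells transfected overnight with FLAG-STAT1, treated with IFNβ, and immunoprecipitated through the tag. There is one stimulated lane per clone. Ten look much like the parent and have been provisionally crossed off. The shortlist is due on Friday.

Every band behind this ranking comes from transiently overexpressed STAT1. That protein can acquire Y701 phosphorylation without the interferon receptor, so the ten rejects could include badly impaired clones. The FLAG pull-down offers no protection, because it collects the very molecules carrying the background.

I cannot tell from stimulated lanes alone whether this happened. The evidence for the effect is limited, and in some laboratories transfected STAT1 stays properly interferon-dependent, for reasons nobody has established.

Choosing clones does not require a tag, so I will rebuild the ranking using endogenous STAT1 in untransfected cells. I need all twelve clones, the parent and an IFNAR1 knockout, each with and without IFNβ. I will calculate phospho-Y701 over total STAT1, then treated over untreated, comparing treated ratios directly if resting bands are unmeasurable. The parent should respond strongly and the knockout should stay flat. The four reproducibly weakest responders will go to sequencing.

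Before anyone reuses the FLAG assay, it needs its own untreated and knockout lanes. Meanwhile, all ten rejected clones go back on the list.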